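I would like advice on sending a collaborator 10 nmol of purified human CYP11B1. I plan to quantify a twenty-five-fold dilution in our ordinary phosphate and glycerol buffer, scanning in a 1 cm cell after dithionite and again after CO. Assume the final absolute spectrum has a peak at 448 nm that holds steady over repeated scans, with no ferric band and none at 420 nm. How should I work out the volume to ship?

The standard CO difference calculation will serve. The time to worry about CYP11B1 is when reduction stops short, as it does with enzyme saturated with 11-deoxycorticosterone. The assay can then give too low a value, probably through ferric enzyme failing to bind CO and perhaps also through loss of the complex. In that situation I would use substrate-free enzyme in 5 mM Cymal-5.

The spectrum you describe removes those concerns. With no ferric band, there is no unreduced population to overlook. The steady 448 nm peak shows that the complex lasts through the measurement, and there is no sign of inactive P420. Your own buffer is already giving full conversion.

Subtract the dithionite-only scan from the CO scan. Take ΔA450 minus ΔA490 and divide by 0.091 to obtain the micromolar concentration in the cell, then multiply by 25 for the stock. Divide 10,000 by that stock concentration to get the microliters containing 10 nmol. Keep your buffer as it is and ship that volume.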